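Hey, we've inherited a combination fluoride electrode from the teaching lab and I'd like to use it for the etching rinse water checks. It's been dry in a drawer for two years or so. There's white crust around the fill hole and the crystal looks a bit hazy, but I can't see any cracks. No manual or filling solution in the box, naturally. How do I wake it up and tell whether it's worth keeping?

It may well recover, as the crystal tolerates dry storage and the crust is just filling salt. Rinse the reference chamber with warm deionised water until clear, then refill with the maker's recommended solution, or 3 to 4 M KCl saturated with AgCl as a stopgap. Soak overnight in 10 mg/L fluoride with the fill hole open.

Measure 1, 10 and 100 mg/L standards mixed 1:1 with TISAB II. Keep it if it gives 54 to 60 mV per decade and settles within three minutes. If sluggish, polish gently with fluoride toothpaste. If it drifts, flush the junction or try a separate reference, and replace it if neither helps.

Check that your buffered rinse samples reach pH 5 to 5.5, since leftover acid makes them read low.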